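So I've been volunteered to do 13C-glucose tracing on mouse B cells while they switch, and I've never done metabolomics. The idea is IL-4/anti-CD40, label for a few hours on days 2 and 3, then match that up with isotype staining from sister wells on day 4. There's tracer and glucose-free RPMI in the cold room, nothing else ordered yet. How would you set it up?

I'd run a small pilot first, and talk to your metabolomics core before ordering, since their extraction protocol should override mine. Check that the tracer is uniformly labeled 13C6-glucose. You'll need dialyzed FBS, LC-MS grade methanol and water, and, if they aren't stocked, a B cell isolation kit, IL-4, anti-CD40, CellTrace Violet, viability dye and IgG1 and IgE antibodies.

Seed naive B cells at 0.5 million/mL with 1 µg/mL anti-CD40 and 20 ng/mL IL-4. Make labeling medium with 11 mM tracer, 10% dialyzed FBS, both stimuli and your usual supplements, including glutamine and 50 µM 2-mercaptoethanol. On days 2 and 3, rinse separate wells in warm glucose-free medium and label 1 to 2 million cells per sample. Pilot 1, 4 and 6 hours. Four is a reasonable default for the TCA cycle, but glycolysis saturates within minutes, so measure labeled lactate in the medium too.

Don't skip the serum. Its glucocorticoids support IgE switching, so even two 6-hour serum-free periods can lower IgE while IgG1 looks normal. Dialyzed FBS may or may not retain enough, so compare day 4 IgE after mock labeling in dialyzed and regular FBS in your pilot. If it drops, add corticosterone during labeling to both tracer and sister wells, starting at 100 ng/mL and adjusting to match regular FBS.

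Harvest speed matters most, so practice on spare cells. Count an aliquot, spin briefly in the cold, rinse once in ice-cold saline, and add 80% methanol chilled on dry ice. Vortex, spin out the debris and store the supernatant at minus 80. Include unlabeled cells and a cell-free blank, and ask the core to correct for natural isotope abundance.

For the real experiment, use four mice as separate replicates. Give the sister wells identical medium changes with ordinary glucose, since refeeding can affect switching. On day 4, block or acid-strip surface IgE and stain intracellularly, because CD23-bound IgE creates false positives.

The tracing averages over mostly unswitched cells, so it won't tell you specifically what switching cells do. An IL-4 titration gives you a range of switching to compare against, and CellTrace helps show whether labeling simply follows proliferation.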